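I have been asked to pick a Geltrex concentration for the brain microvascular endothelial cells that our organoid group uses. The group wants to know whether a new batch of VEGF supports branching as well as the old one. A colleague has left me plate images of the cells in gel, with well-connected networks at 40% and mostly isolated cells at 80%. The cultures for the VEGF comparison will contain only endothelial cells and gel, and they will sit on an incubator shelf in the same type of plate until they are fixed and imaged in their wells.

I will use 40% Geltrex, as the plate images suggest.

I would distrust those images if I were embedding organoids in floating droplets. There the gel is a temporary carrier that delivers endothelial cells to the tissue as it degrades, so a concentration that looks poor alone can still give networks on the organoid. Those droplets also have to survive collection and weeks of shaking, and they break easily even at 60%. For that job I would start at 80%.

My cultures, however, contain only cells and gel, and they stay in their wells. The networks have to form in the gel itself, and the plate supports it throughout. My colleague's images therefore show the very behavior I need, and denser gel would only suppress the branching I want to measure.

My plan is as follows.

1. I will thaw the same Geltrex lot on ice and match my colleague's cell passage, final cell density and volume per well.
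2. I will mix two volumes of Geltrex with three volumes of cells in cold endothelial medium. The suspension must be at the desired final density divided by 0.6.
3. I will dispense the mixture into replicate wells, avoiding bubbles, and let it set at 37°C.
4. I will gently add medium containing the old VEGF, the new VEGF at the same concentration, or no added VEGF. The last group will tell me whether the assay responds to VEGF at all.
5. I will leave the plates still and fix every well at the time point used for the original images.
6. I will stain for CD31 and measure coverage, junction density and free ends with identical settings, treating each well as one observation.

I will repeat this with independent cell preparations before judging the new batch.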